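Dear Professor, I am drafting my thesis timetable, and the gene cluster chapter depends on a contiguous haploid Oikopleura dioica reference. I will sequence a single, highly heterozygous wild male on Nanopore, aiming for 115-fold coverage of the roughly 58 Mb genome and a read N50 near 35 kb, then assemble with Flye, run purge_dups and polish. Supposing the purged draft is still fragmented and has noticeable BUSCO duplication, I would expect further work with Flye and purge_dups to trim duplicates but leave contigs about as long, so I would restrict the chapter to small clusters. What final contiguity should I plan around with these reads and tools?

Your expectation is the usual one. Purging removes redundant sequence without joining contigs, and polishing mainly corrects bases. Could the same tools nevertheless give much longer contigs? That depends on why the draft broke.

Is it short of data? Hardly, since you would have nearly 60-fold coverage per haplotype. Are repeats the limit? Some will be, especially on the Y chromosome, but 35 kb reads should span most repeats in so compact a genome. DNA yield from one tiny animal is a real concern, though I am assuming you reach your targets.

That leaves heterozygosity, which the BUSCO duplication also suggests. Flye collapses similar stretches of the two haplotypes and separates divergent ones. The graph forks at the transitions, and contigs can end there. Purging afterwards removes one branch but leaves the break. So many gaps would reflect a choice between alleles, with the connecting sequence already in your reads.

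Can I remove that choice before assembly? Largely, I think. The first draft identifies the alternative haplotigs. Map the reads to the purged contigs and those haplotigs together. Set aside reads that clearly prefer a discarded haplotig, and keep the rest, including unmapped reads. Then run Flye again on that set, favouring the longest reads, and purge and polish again. With one allele dominating each divergent region, many forks should vanish. Your depth leaves enough coverage for this. The result would be a haploid mosaic, which suits a reference.

What could go wrong? True paralogues might be discarded as alleles, which matters for gene clusters. I would check each cluster against spanning reads and depth from the full read set.

I would plan around a contig N50 in the low megabases, roughly 1 to 5 Mb, without counting on whole chromosomes. I am fairly confident of a substantial gain and less certain of that range. Allow a few weeks for reassembly, and do not restrict the chapter to small clusters yet.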